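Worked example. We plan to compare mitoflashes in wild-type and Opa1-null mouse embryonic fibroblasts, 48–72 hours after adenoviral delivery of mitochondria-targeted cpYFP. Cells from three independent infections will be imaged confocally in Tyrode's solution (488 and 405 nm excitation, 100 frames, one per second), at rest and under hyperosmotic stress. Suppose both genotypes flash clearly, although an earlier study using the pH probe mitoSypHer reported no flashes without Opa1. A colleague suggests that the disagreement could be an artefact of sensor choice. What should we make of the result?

If the conclusion that Opa1-null mitochondria flash were wrong despite good controls, the likeliest hidden step would be the conversion of fluorescence into an event. Either cpYFP would be reporting something that mitoSypHer cannot see, or something else would be imitating a flash.

The first possibility requires substantially different sensors. However, SypHer is itself built around cpYFP, being HyPer with its peroxide-sensing cysteine mutated. Both respond strongly to pH over a similar alkaline range, and both should report the matrix alkalinisation accompanying a flash. The proposed superoxide sensitivity of cpYFP is poorly supported. Differences in brightness could alter the detection of marginal events, but are unlikely to turn clear flashes into none, especially when both probes work in wild-type cells.

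The second possibility is that fragmented Opa1-null mitochondria move through the focal plane, particularly during osmotic shrinkage. Movement changes both excitation channels together, whereas alkalinisation raises the 488 nm signal while the 405 nm signal stays level or falls. The planned imaging therefore distinguishes them.

Clear ratiometric flashes should be accepted as evidence that Opa1 is not essential for flashing in these cells, although it may affect frequency or extent. Sensor choice is an unlikely explanation for the disagreement. Differences in cell condition, stimulation or event detection are more plausible, since flashes confined to tiny fragments are easily lost in averaged signals. Running mitoSypHer in the same cells would most likely reveal flashes too.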